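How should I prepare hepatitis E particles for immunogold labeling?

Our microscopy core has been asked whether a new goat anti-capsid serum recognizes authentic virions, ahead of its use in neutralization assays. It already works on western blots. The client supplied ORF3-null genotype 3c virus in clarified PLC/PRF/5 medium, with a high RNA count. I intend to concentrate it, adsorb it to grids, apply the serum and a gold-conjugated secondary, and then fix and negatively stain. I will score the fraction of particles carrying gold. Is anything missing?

You need to remove the envelope first. It is easy to assume that an ORF3 knockout has none, but that depends on the cells it came from. PLC/PRF/5 cells secrete the mutant at close to wild-type levels with a membrane around the capsid. Concentrating the particles preserves that covering, so an excellent serum could leave them almost free of gold.

Work under your usual containment for this virus. Set aside a sample for mock treatment, then mix nine volumes of the remainder with one volume of 10% (w/v) sodium deoxycholate in water. Incubate at this final 1% concentration for 2 hours at 37°C. Follow with a 10-minute spin at about 3,300 × g in a 50 kDa polyethersulfone concentrator, saving the retained liquid. Exchange the buffer if leftover detergent interferes with the grids.

Next, check the preparation independently of the goat serum. Run portions of treated and mock material on 10–60% iodixanol gradients for 4 hours at 255,000 × g and 4°C, and assay each fraction for viral RNA. Losing lipid should move the peak from roughly 1.17 to 1.24 g/mL. Judge success by that movement. Support for this behavior comes from a single strain, which makes it worth confirming with your client's stock.

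Then label both preparations with a proven anti-capsid antibody, a negative serum and the secondary alone. The proven antibody should decorate stripped capsids and largely miss intact enveloped particles. Once those controls work, score the goat serum against the negative background. Only then does a lack of gold count against it.

Tell the client that neutralization needs the same stripping. They should check processed virus-free medium for cell toxicity, exchange buffer if necessary, and retitrate by focus formation. After testing control sera on both preparations, they can pilot about 100 focus-forming units with fourfold serum dilutions for 1 hour at 37°C and read the 50% endpoint. Neither gold labeling nor that titer demonstrates protection against the enveloped virus found in circulation.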